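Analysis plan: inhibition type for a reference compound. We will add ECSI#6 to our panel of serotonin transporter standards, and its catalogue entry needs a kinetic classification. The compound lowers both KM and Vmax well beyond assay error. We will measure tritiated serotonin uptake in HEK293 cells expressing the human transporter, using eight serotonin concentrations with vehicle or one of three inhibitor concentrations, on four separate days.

Saturation curves will be the basis for classification. They can mislead when Vmax falls and KM seems to stay put. Noribogaine gives that pattern at this transporter, yet becomes about three times more potent when high serotonin is present before and during uptake. Such a pattern would call for IC50 curves at low and high substrate, with and without substrate preincubation. ECSI#6 clearly moves KM, so the usual interpretation holds, and additional curves would lead to the same label.

We will subtract nonspecific uptake and fit each day's initial rates to v = Vmax × S/(KM + S), where S is the serotonin concentration. For every inhibitor concentration, we will tabulate KM, Vmax and Vmax/KM relative to that day's vehicle, with 95% confidence intervals and days as the replicates. Uncompetitive inhibition lowers the two parameters together, leaving their ratio about constant.

On the strength of that joint decrease, we will catalogue ECSI#6 as uncompetitive using the saturation experiment as designed.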